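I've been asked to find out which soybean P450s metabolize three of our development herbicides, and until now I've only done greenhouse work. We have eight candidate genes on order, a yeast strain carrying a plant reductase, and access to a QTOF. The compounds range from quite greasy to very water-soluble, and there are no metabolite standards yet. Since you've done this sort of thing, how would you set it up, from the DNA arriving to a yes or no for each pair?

I would test every pair in both whole cells and microsomes, since either can miss activity. Cells may take up a compound poorly, while microsomes can miss weak turnover, possibly because the incubation is shorter.

1. Clone into a galactose-inducible vector. Include empty vector and a positive control, such as soybean CYP71A10 with chlorotoluron. This checks the system but cannot validate negatives for your compounds.

2. Meanwhile, establish each parent's retention, fragmentation and recovery from yeast culture on the QTOF.

3. Grow three colonies per construct in selective glucose medium, wash, and induce in 2% galactose overnight at 28 °C.

4. Add herbicide at 20 to 50 µM, keeping DMSO below 1%. Use glass for the greasy compound, and sample at 0, 24 and 48 hours.

5. Mix whole culture with an equal volume of acetonitrile and spin, which retains polar products. Dilute with water if early peaks distort.

6. Search both polarities for oxidation (+15.995), demethylation (−14.016) and predicted cleavages. Parent loss is too insensitive.

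7. Retest hits and negatives with 2.5 mg/mL microsomal protein and 200 µM herbicide, solubility permitting, with and without 1 mM NADPH, sampling at 20 minutes and two hours.

Call a yes when, in either format, a product grows with time in all replicates, clearly exceeds vector and has fragments related to the parent. Call a no only when both formats are blank, another enzyme turns over that same compound in your assay, and the candidate is expressed. Check expression by blot or targeted peptide MS, since active preparations can lack a CO peak. Otherwise it is unresolved, and worth trying in Nicotiana benthamiana.

Extracts of sprayed soybean make useful substitutes for standards, and show which products matter in the plant.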